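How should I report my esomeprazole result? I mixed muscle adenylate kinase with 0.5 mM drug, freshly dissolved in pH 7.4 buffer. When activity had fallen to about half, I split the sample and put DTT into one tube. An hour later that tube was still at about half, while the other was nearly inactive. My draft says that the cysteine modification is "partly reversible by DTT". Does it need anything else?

It needs a different conclusion. Your enzyme was half active when DTT went in and half active afterwards, so nothing was recovered. DTT quenched the remaining drug and protected the surviving enzyme.

Reversal is expected for disulfides from acid-activated esomeprazole. Without that activation, this drug class can modify cysteine in a way that resists reduction, probably by joining its sulfur to carbon 2 of the benzimidazole.

Repeat with DTT additions near 75% and 20% activity, looking for an actual rise. Then measure thiols before and after a 15-minute treatment with 5 mM DTT. Clear the samples by centrifugation, desalt them and redetermine protein before adding Ellman's reagent in SDS. For a 1 cm path, thiols per monomer = ΔA412/(13,600 × monomer molarity).

If thiols come back without activity, suspect structural damage. If they stay low too, write "DTT prevented further inactivation but restored neither activity nor free thiols". Don't claim a thioether yet, as support for that structure is indirect. Reduce unfolded protein to test for an inaccessible disulfide, and look for surviving adducts by tandem mass spectrometry.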